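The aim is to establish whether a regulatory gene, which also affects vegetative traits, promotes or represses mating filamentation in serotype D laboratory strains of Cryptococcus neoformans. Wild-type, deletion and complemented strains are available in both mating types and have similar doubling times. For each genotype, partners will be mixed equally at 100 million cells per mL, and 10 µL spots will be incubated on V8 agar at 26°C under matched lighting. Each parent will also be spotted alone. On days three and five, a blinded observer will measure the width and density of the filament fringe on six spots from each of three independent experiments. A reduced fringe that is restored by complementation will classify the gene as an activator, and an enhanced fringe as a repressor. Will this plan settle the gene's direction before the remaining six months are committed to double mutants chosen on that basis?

Several ordinary explanations for an altered fringe are already covered. Similar doubling times make simple poor growth unlikely, complementation addresses unrelated mutations, and the parents spotted alone will expose the self-filamentation that serotype D strains can show. Matched lighting matters because light inhibits mating, while blinding and independent experiments should make any sizeable difference believable.

The difficulty lies in turning that difference into a direction. A fringe consists only of the filaments that project beyond the yeast colony, so its width depends on where the colony ends as well as where the hyphae end. Each spot starts with a million cells and becomes an opaque mass whose edge can keep advancing. This gene affects vegetative traits, and if those include capsule, adhesion or cell shape, the mutant could spread differently on agar while dividing at a normal rate.

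A spreading mutant could cover the bases of its filaments and bury the shorter ones entirely. Its fringe would look both narrower and sparser, even with normal or somewhat increased filamentation. A compact colony would give the opposite impression. Complementation would restore colony form and fringe together, and every replicate would agree, so the gene could be confidently misclassified. The double mutants would then be chosen to test the wrong relationship. Scoring on days three and five offers limited protection, since filaments can begin emerging well before either observation.

Complete loss of filaments or a dramatic excess would be hard to explain this way, and the fringe may well give the right answer. A moderate difference would remain ambiguous, however, and resolving it costs days against a commitment of six months.

The crosses should therefore go ahead with two additions. The rim of each dried spot should be marked, so that the yeast edge and hyphal tips are measured separately from a fixed line. Thinner spots of the same mixtures should also be examined microscopically over the first two days to count emerging filaments. Double mutants should be chosen once these observations agree on the direction.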